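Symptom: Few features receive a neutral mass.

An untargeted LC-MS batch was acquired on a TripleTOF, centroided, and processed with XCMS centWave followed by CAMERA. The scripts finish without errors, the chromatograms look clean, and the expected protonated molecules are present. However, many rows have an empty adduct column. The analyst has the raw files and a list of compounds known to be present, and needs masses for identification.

Likely cause: The default `prefilter = c(3, 100)` rejects any trace without three scans at an intensity of 100 or more. On these data, that can eliminate most adducts and fragments. The stronger [M+H]+ survives, but CAMERA cannot derive a mass from one ion. Reducing `snthresh` will not restore the others, because the prefilter runs first.

Remedy (step 2 matters most):

1. Select known compounds across your intensity and retention ranges, including early eluters, which may suffer most. Record their co-eluting adducts and fragments from the raw spectra.
2. Disable the prefilter with `CentWaveParam(ppm = 15, peakwidth = c(5, 20), snthresh = 6, prefilter = c(0, 0), mzdiff = 0.01, noise = 0)`, adapting peak width to your separation. Allow for longer processing and roughly two to three times as many features.
3. Adjust the prefilter and `snthresh` to the strictest values that retain your recorded ions. Expect little from further tuning of mass tolerance or peak width, and avoid optimizers that ignore the prefilter.
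4. Run `groupFWHM`, then annotate both with and without `groupCorr`. Real adducts can differ in shape or apex, so reduce the correlation cutoff if known partners split.
5. Count the correct neutral masses. Trace each failure to a companion that was undetected, placed in another group, or absent from the adduct rules.
6. Retain unannotated features as tentative [M+H]+. Both findMAIN and mzAdan accept single ions, though they leave more candidates to verify.
7. Overlay extracted ion chromatograms to expose neighbors posing as fragments, as creatinine can for dehydrated creatine. Examine unusual mass errors too, since [M+Ca-H]+ sits about 9 mDa below [M+K]+.

This advice rests on narrow TripleTOF evidence and does not establish false discovery rates or quantitative precision. The default may be harmless if your instrument or centroiding software reports larger intensities, so process your data both ways.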